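A behavioural scientist would naturally assume that analysing every trial reveals how a mouse handles mistakes. Yet attentive mice tend to switch sides after an error, while inattentive spells of choosing one side supply so many errors that the combined data can suggest repetition.

Similarly, a drug that blocks DNA uptake ought to lower the DNA inside cells. When only rare cells take it up, the total can rise instead, probably because the drug makes the others leaky. In the mice, and probably in the cells, a second group overwhelms the behaviour of interest.

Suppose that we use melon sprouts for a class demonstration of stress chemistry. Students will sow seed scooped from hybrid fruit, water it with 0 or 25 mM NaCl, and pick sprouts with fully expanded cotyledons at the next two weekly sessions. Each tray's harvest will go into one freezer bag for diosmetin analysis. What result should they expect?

The bag holds two distinguishable groups, and their average can misrepresent a change belonging to just one.

- The sprouts that respond match the attentive trials and the rare receptive cells.
- The remaining sprouts match the inattentive spells and the other cells.
- The bag matches the combined estimate.

Unlike those cases, this one need not reverse. Early sprouts can nearly double their diosmetin while late ones hardly change, so a muted rise is plausible, though the evidence covers few cultivars. Students might conclude that salt affects every sprout slightly.

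A shared visible stage does not ensure shared chemistry: a week's difference in readiness can outweigh salt and alter the response to it. Give each tray two bags. Count, weigh and freeze-dry each pick separately, allowing about 0.1 g of dry tissue per extraction. Have students treat cohort as a factor, compare salt with control within it, and report each cohort's share of dry mass.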